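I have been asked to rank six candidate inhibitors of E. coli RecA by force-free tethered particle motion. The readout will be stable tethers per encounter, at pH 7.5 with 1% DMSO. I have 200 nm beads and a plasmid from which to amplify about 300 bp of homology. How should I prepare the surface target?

Straight amplification would give me a short, immobilised partner with every base already paired. An incoming strand rarely takes hold of one of those, probably for want of an accessible starting point. With plain PCR product at this pH, even my solvent control would show almost no exchange. I would have no signal to inhibit, and strong and useless compounds would look alike.

I need single-stranded ends, which lift stable tethering to around 10–20% of encounters against about 1% without RecA. I'll make the anchored, outgoing and invading strands in separate PCRs, removing each unwanted, 5′-phosphorylated strand with lambda exonuclease. Nested primers will shorten the outgoing strand, so that annealing leaves 35–40 nucleotides complementary to the invader at each end of the anchored strand. I'll gel-purify that hybrid and confirm the uninhibited rate in DMSO before adding compounds.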